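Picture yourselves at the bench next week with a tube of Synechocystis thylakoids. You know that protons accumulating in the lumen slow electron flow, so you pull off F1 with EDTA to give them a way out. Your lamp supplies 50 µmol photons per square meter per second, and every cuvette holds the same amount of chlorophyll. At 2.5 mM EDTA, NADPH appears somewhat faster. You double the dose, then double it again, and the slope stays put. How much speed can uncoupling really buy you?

It can buy you about a factor of two, but you must give the membranes their antennae back. EDTA takes off phycobilisomes too. You have been releasing the brake while easing off the accelerator, and your chlorophyll assay missed it because phycobilisomes have no chlorophyll.

So make spare antennae ahead of time. Work at 20 °C in 0.8 M potassium phosphate, pH 7.0. Give your lysate half an hour in 2% Triton X-100, clear it, and spin it through sucrose steps from 0.25 to 2 M for 16 hours at 150,000 × g. You want the blue layer between 0.75 and 1.0 M. For milligrams per milliliter, use (A615 − 0.474 × A652)/5.34 for phycocyanin and (A652 − 0.208 × A615)/5.09 for allophycocyanin.

Next, strip properly. Your buffer is 10 mM sodium phosphate, pH 7.5, with 5% each of sucrose and betaine and 5 mM ascorbate. Hold membranes at 20 µg chlorophyll/mL in 10 mM EDTA for an hour at 4 °C. Sonicate on ice for six half-minute bursts at 50% duty. Wash twice, an hour each at 150,000 × g, using 10 mM MgCl₂ instead of EDTA from then on.

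Now comes the part to underline. Both your stripped membranes and your controls get phycobilisomes, about 18 µg phycocyanin and 9 µg allophycocyanin with 5 µg chlorophyll per milliliter. Let them bind in the dark for 20 minutes at room temperature, then spin down. Keep trying more until more stops helping.

Finally, watch A340 against a darkened cuvette at 30 °C, with 5 µg chlorophyll/mL, 10 µM ferredoxin, 1 µM ferredoxin-NADP⁺ reductase and 2 mM NADP⁺.

How do you know it worked? Blot for F1 and phycobiliproteins, and assay your restored controls with 2 mM ADP, with and without 5 µM FCCP. A good EDTA dose gets you near the FCCP rate. Do check, because that factor of two rests on one strain at one intensity, and antennae should matter less in saturating light.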